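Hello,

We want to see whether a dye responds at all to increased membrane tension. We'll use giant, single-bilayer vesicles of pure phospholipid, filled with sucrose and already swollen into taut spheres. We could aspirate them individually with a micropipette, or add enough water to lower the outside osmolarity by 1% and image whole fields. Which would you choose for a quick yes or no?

Hello,

Bursting is the usual fear, but this dilution adds under 1% to their area, and bilayers tolerate a few percent. You would be inferring tension from a dose, which fails when the object can compensate. Stimulated HL-60 cells can keep their tether force at half osmolarity and tighten only under stronger shocks. The mechanism is unknown and labs' results vary, so check that if you ever move to cells.

Compensation, though, needs some way to accommodate or avoid incoming water. Your vesicles have no slack, transporters or cytoskeleton, and the sucrose is trapped, so entering water must stretch the bilayer. Take the dilution route. Add 10 µl of water per millilitre, mix gently, and image.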